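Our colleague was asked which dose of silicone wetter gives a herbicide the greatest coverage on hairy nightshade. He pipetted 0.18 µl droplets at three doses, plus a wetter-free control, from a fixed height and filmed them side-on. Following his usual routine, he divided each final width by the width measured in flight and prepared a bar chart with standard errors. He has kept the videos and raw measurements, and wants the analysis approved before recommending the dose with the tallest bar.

The chart cannot yet support a recommendation. Stronger surfactant mixtures are more liable to leave a pipette with bubbles inside, which add width but no liquid. A half-air droplet loses about a fifth of its score for the same footprint, enough to reorder the bars. Small standard errors offer no protection against this bias.

He should recover each final width D by multiplying the ratio by that droplet's own filmed width D₀. Using the nominal diameter would leave the bias intact. He should then rank doses by A = πD²/4 at a common settled time, noting that this assumes circular footprints, and state what each dose increase adds. Any normalising diameter should be Dₗ = (6V/π)^(1/3), here 0.701 mm.

Since support for the bubble effect is limited, he should examine his own frames and plot bubble frequency, D₀, area and ratio against dose. Droplets exceeding Dₗ by more than the control scatter need flagging, with a batch weighed if they look clear. Finally, he should see whether the order holds among bubble-free droplets, because bursting bubbles can enlarge footprints.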